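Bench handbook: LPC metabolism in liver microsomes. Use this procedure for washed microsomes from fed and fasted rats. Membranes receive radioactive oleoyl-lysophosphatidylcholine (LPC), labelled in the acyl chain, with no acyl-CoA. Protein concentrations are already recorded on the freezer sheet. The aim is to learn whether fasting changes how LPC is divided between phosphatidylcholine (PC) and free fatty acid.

1. Measure each preparation's own LPC by TLC followed by gas chromatography of methyl esters with an internal standard. Fasting might alter this pool, so equal protein does not guarantee equal LPC.
2. Calculate the endogenous nmol per tube, E, and add a dose, A, at or just under it. This step matters most, because a generous standard dose can favour hydrolysis and conceal transacylation. Use hotter substrate for more counts.
3. Incubate at 30 °C, sampling over 15 minutes. Include doses of half, one, two and five times E, because the dose effect is poorly documented even in oilseeds and needs checking in liver.
4. Count PC, diacylglycerol and fatty acid. Labelled diacylglycerol probably derives from new PC, so omitting it can understate transacylation. Check with choline-labelled LPC, since labelled phosphocholine would suggest phospholipase C activity.
5. Add PC and diacylglycerol counts to obtain T. Divide by the total in all three products for the transacylated share.
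6. Estimate nmol of PC formed as T/(2S), with S = stock specific activity × A/(A + E), because native LPC dilutes the label.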